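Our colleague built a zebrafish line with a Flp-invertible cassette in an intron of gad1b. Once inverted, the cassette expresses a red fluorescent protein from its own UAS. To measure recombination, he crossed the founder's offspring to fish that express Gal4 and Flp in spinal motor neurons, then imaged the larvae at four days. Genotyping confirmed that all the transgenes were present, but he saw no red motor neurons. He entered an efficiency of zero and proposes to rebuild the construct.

**Review**

The images show an absence of labelling, which does not yet establish an absence of recombination. The gad1b gene serves GABA synthesis, whereas these motor neurons are cholinergic. In flies, a UAS reporter within a gene for an unused transmitter can remain completely dark with GAL4 and Flp present, possibly because the whole locus is silenced. The evidence covers few loci and may not carry over to fish, but checking costs far less than rebuilding.

He should first confirm, by staining or transcript data, whether the targeted neurons express gad1b. For any other insertion, he should ask the same question afresh, remembering that a cholinergic cell may well express GABA receptors. He should then write down an expectation for each combination of locus and cell type. For this one, it is few or no red cells.

Next, he needs an independent UAS-GFP to mark the driver's cells. In each larva, the labelled fraction is the number of double-positive cells divided by the number of green cells. This sets only a lower bound on inversion.

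The most informative experiment is to cross his line to a pan-neuronal Gal4 with UAS-Flp, so he should obtain those fish now. A functional cassette should give a reproducible subset of red neurons, probably including GABAergic ones, although red alone would not prove gad1b expression. In parallel, he should cross his motor neuron driver and Flp to a reporter already known to label those cells.

If both crosses label, he should keep the line and report zero labelling as a genuine property of this locus in motor neurons. If the pan-neuronal cross stays dark, the line or cross does deserve suspicion. If the established reporter fails, he should examine the driver, Flp or imaging.

Finally, to report a recombination efficiency for the dark neurons, he should sort the green cells and use orientation-specific PCR, which distinguishes an inverted but silent cassette from one that never turned.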